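A hasty reader, seeing decades of falling temperatures at plankton sampling points, would conclude that the ocean there had cooled. The region can actually be warming. The ships that collect the samples may have shifted their routes into colder water, although that explanation is unconfirmed.

Likewise, two pieces of a plasma-separating strip can give different protein values for the same blood. Recovery is greater near the red cells, for reasons unknown, so moving the cut changes the answer. In each case, the place measured varies while the name on the result stays the same.

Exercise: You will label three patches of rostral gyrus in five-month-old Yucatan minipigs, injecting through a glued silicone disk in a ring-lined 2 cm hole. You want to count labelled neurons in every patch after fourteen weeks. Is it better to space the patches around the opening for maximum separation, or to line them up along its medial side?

Solution: The plan trusts a boundary to enclose the same material at a later date. If the boundary moves, some material escapes measurement and the total changes for no biological reason. The hole acts as the shipping route or the cut, and it moves relative to the cortex as the pig grows. Patches carried out of sight would be recorded as failed labelling.

Take the second option. In these animals, skull remodeling conceals lateral cortex within 1–3.5 months, but medial cortex can still be seen. No safe distance from the rim is established, so keep all three patches in the medial half, separated front to back and away from the sinus. Sketch the surrounding vessels. At reopening, image from the medial side first, and pursue any missing patch by following its vessels and extending the hole laterally.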